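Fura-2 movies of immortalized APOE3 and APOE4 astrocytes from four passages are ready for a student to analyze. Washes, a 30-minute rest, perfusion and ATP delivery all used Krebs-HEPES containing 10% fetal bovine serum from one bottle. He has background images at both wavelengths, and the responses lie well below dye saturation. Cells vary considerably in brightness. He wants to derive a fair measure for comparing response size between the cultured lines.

A measured peak depends on the cell's state and on the optics. State becomes a concern when these astrocytes are washed out of serum or deprived of its lipoproteins, because APOE3 peaks can reach APOE4 levels within minutes. Here every solution from washing to stimulation contained complete serum, and the rest covered recovery from loading. The standard ratio analysis therefore applies.

At each excitation wavelength, the camera records I = B + k × f(Ca). B is background, k reflects dye content and cell thickness, and f is that wavelength's dependence on calcium.

Subtracting B leaves k × f(Ca). Both wavelengths share k, so division cancels it:

R = (I340 − B340)/(I380 − B380).

Differences in brightness thus drop out. Resting ratios may still differ, so define the response as ΔR = peak R − resting R.

He should average ΔR by coverslip and then by passage, and compare genotypes with passages as the replicates. He can report resting R and the difference in ΔR with its confidence interval, stating the bath composition. The existing recordings are sufficient.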